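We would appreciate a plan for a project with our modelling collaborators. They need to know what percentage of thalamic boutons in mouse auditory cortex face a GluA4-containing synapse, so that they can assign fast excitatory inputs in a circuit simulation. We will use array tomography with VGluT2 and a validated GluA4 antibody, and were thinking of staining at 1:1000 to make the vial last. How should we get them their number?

A quick run at 1:1000 could hand the modellers far too few GluA4-positive boutons, with nothing amiss in the usual colocalization score. That score is the share of receptor puncta beside boutons. Your collaborators need the share of boutons with receptor, which falls whenever a receptor-positive synapse goes undetected. For some validated glutamate receptor antibodies in mouse cortex, the first share survives about 100-fold dilution while detections per volume shrink two- to eightfold.

Spend some antibody on finding where your count levels off. Prepare matched ribbons at 1:1000, 1:200 and 1:40, plus one with no GluA4 antibody. Sample the same layer, and keep VGluT2 labeling and microscope settings uniform.

Register the 70 nm sections carefully. You can then express each channel as foreground probability, based on its own mean and standard deviation, find neighboring puncta inside a 0.6 × 0.6 µm window, and accept final probabilities above 0.9. Use one size rule throughout, and inspect the images before demanding two consecutive sections, since scarce receptors may appear in only one.

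For every ribbon, calculate detected synapses per volume and the share of GluA4 puncta beside VGluT2. The latter may be modest, because many cortical synapses are not thalamic. Repeat the scoring with VGluT2 translated a few micrometres. The real share should be well above this chance value, and the ribbon without antibody should give few detections. If either test fails, continue titrating before you report anything.

Now compare densities. Do not trade detections for a gain in share of less than about 15 percentage points, which can be mere drift. If density is still climbing at 1:40, try a stronger stain.

Finally, take the most economical dilution that passes the controls without losing density. Divide GluA4-positive boutons by all VGluT2 boutons at that dilution, and send the modellers that figure as the detected percentage.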